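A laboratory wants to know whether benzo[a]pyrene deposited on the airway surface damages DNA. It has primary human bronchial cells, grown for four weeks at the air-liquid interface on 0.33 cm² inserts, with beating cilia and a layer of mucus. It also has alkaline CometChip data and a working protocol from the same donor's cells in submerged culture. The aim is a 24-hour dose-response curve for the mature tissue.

Most people would first copy the monolayer recipe, adding 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC) to hold excision repair intermediates open as strand breaks. In differentiated cultures, that recipe raises damage in the vehicle controls and leaves less room for a response. The reason for this susceptibility is unknown. Omitting the inhibitors can make benzo[a]pyrene look negative, so **start with 0.25 mM HU and 2.5 µM AraC** and proceed as follows.

1. Prepare basal media with 0, 0.125, 0.25, 0.5 and 1 mM HU, each with AraC at one hundredth of that concentration. Leave them on for the full 24 hours.
2. Wash away mucus. At each level, dose apically with vehicle (buffered saline with 0.5% DMSO) or 25 µL of 7.5 µg/mL benzo[a]pyrene. Concentration times volume divided by area gives 0.57 µg/cm². Doses of 0.23 µg/cm² or less may go undetected.
3. Scrape the cells and digest them for 10 minutes at 37°C in 0.025% trypsin with 0.75 mg/mL collagenase. Add trypsin inhibitor, disperse, dilute and load into 40 µm microwells, minimizing time at room temperature.
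4. Run the alkaline assay and score median percent tail DNA per insert. Select a noncytotoxic pair that reveals benzo[a]pyrene damage without pushing controls beyond 20–30%. Expect controls near 20% with inhibitors and 10–20% without.
5. Test roughly 0.04–1.14 µg/cm² with and without that pair, comparing each arm with its own vehicle.
6. Confirm metabolic competence by CYP1A1 induction. Measure apical lactate dehydrogenase and barrier resistance, since the top dose can be cytotoxic with inhibitors.

An inhibitor-dependent signal supports excision repair without identifying the adduct. These concentrations rest on limited work in one laboratory, so repeat the pilot whenever the donor, tissue, medium or exposure time changes.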